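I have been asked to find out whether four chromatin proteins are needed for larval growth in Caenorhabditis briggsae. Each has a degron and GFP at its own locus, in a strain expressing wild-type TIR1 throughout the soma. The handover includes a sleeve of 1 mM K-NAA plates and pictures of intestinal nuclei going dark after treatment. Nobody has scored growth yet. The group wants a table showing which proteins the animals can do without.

Every "can do without" in that table will rest on a negative, and these plates cannot support one. In C. elegans, the same tagged strain can arrest on IAA yet reach adulthood on K-NAA. For another target, K-NAA can be the harsher treatment. The pictures cannot choose for me, because GFP loss does not predict which auxin gives the stronger phenotype. I need to try each strain on both, separately.

1. I will pour four kinds of plate: 4 mM IAA, 1% ethanol, 4 mM K-NAA and plain medium. The ethanol matches a hundredfold dilution of 400 mM IAA stock. I am raising the dose because 1 mM IAA can miss phenotypes.
2. I will put every tagged strain and the TIR1-only parent on all four. The parent will tell me whether this species tolerates the dose. A positive control, if we have one, will show only that the plates work.
3. I will follow at least 100 synchronized animals per condition, all started at the same stage, and record percent arrest and stage daily. Going to day four should separate slow growers from arrested larvae. I will also examine adult gonads.
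4. I will image several tissues after at least two hours of exposure, since the intestine may not be where these proteins matter.

Repeatable arrest on either compound, with healthy controls, goes into the table as a requirement. I will write "no requirement detected" only for normal development with verified depletion on both. If GFP lingers or is too faint to measure, a negative becomes "inconclusive." Any negative we build on deserves a null allele, because protein I cannot see might still do the job.

The evidence for this disagreement covers few proteins and comes from C. elegans. My paired plates will show whether it affects these four in C. briggsae.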